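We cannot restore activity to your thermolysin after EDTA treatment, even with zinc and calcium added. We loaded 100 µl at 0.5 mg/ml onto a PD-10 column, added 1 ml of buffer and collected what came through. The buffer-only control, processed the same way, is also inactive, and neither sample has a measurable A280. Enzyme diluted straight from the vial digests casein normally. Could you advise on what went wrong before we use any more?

Your thermolysin almost certainly stayed on the column. A PD-10 has a void volume of about 2.5 ml, and only 1.1 ml had passed through, so you collected buffer ahead of the protein. That explains the inactive control and missing A280, while the casein result shows that the stock is fine.

If the columns are still wet and unwashed, add another 1.4 ml of buffer, then elute with 3.5 ml, collecting 0.5 ml fractions. The control may well be recoverable, although the EDTA-treated enzyme may have digested itself. Locate the enzyme by activity, because 50 µg spread over 3.5 ml gives an A280 of only about 0.025.

For the next attempt, use a 0.5 ml spin desalting column, which suits a 100 µl sample much better. Equilibrate it in 50 mM HEPES or Tris, pH 7.5, with 5 to 10 mM calcium chloride, and confirm recovery with the buffer-only control before treating more enzyme.

We also suggest replacing EDTA with 1 to 5 mM 1,10-phenanthroline in that buffer, starting with an hour's treatment. EDTA removes the structural calcium that protects thermolysin from autolysis, so it can cause permanent losses even with correct desalting. After removing the chelator, check that activity is low, then add one to two equivalents of zinc for 15 to 30 minutes. Avoid a large excess, which inhibits the enzyme.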